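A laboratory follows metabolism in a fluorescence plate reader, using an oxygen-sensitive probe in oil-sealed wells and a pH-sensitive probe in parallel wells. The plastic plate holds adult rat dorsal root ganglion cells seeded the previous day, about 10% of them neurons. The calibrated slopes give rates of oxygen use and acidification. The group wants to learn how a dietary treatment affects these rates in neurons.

Either probe sums the activity of all cells in its well. After background subtraction, the mixed rate is M = Na + Gb, where N and G count neurons and other cells, and a and b are their rates per cell.

The non-neuronal share is therefore Gb/M. Knowing that G is nine times N seems to demand purification, but counts say nothing about b/a. A cell five times wider has 125 times the volume, so large neurons can plausibly dominate even acidification. Guessing b from glia's glycolytic reputation can greatly overstate it.

To measure b, bring N close to zero. Neurons grip uncoated plastic weakly, so repeated washes shortly after seeding leave sister wells with mainly non-neuronal cells. Read these alongside the mixed wells next day, then use NeuN and DAPI to count the retained non-neuronal cells, K, which must be plentiful. Their rate is W ≈ Kb, giving

share ≈ (W/M) × (G/K).

Evaluate this for both probes, at rest and stimulated. A share too small to explain the dietary effect makes purification unnecessary. Residual neurons inflate the estimate, and the derivation assumes that retained cells behave like those in the mixture.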